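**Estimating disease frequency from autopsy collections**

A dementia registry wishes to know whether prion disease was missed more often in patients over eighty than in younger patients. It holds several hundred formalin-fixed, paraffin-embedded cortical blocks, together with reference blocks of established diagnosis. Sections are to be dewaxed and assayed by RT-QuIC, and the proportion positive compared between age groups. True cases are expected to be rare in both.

A few false positives could dominate this comparison. Heavy loading (10⁻² to 10⁻³ tissue) invites them: dewaxed brain shows little inhibition, but uninfected specimens can react, depending on the laboratory.

Before calculating proportions, eliminate transfer between blocks. Use separate new blades to deface and to sample each one, and resample questionable blocks in the same manner. Retesting alone is insufficient, because carry-over can recur whereas sporadic signals may fade.

Afterwards, score both age groups at one dilution, selected to best discriminate reference positives from dozens of equivalently processed negatives. Begin at 10⁻⁴ tissue, a 1:1,000 dilution of 10% homogenate.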